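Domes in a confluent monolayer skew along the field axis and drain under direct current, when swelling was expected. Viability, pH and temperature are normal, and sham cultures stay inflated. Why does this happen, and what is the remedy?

The likeliest cause is electrotaxis. Direct current makes the surrounding sheet migrate, dragging domes sideways and probably opening leaks that mask swelling. Track cells around the bases: directed movement before drainage supports this, especially if reversing the field reverses the skew.

The remedy is to stall migration. Pretreat for an hour with the PI3K inhibitor LY294002 and keep it present. Titrate around 25 µM for MDCK, since too much reverses migration and other lines may differ. Measure domes with stationary surroundings against drug-treated shams, as the drug may affect transport. Otherwise, try small islands on adhesive micropatterns or within silicone stencils (which absorb the drug). You can also halve the field or reverse polarity every minute or so, though either may also weaken swelling.

Stationary domes should swell, even though they hold fluid basally. If they still shrink, entry of apical fluorescent dextran indicates leakage and calls for less current. Without leaks, rescue by bumetanide points to apical secretion. If it is secretion, switch to cysts in gel to obtain swelling.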